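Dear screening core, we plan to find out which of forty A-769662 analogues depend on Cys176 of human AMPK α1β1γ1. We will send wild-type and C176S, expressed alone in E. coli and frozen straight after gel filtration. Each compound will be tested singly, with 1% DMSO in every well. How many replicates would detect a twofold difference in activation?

Solvent effects are the usual worry, but your DMSO is uniform. Our concern is that one substitution is assumed to remove just one thing. A protein's functions share parts, so several can fail together while only the intended one gets the blame. Alanines meant to remove phosphorylation sites, for example, can also weaken a partner's binding, probably by changing residues that it touches.

Your second casualty is autophosphorylation. Bacterial wild-type emerges roughly 60% phosphorylated on β1-Ser108, which stabilises the drug pocket, whereas C176S has none detectable, although it remains activatable. The mutant should therefore respond poorly to compounds using that pocket, making them look cysteine-dependent however many wells we run.

Before we choose a replicate number, please treat both proteins with CaMKK2 and MgATP, following Thr172 and Ser108 phosphorylation until both level off. Confirm matching occupancy by mass spectrometry, since the substitution could affect the pThr172 antibody. The mutant should then respond to A-769662 alone. Send us that matched pair, and we will size the screen from its variability in a pilot plate.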